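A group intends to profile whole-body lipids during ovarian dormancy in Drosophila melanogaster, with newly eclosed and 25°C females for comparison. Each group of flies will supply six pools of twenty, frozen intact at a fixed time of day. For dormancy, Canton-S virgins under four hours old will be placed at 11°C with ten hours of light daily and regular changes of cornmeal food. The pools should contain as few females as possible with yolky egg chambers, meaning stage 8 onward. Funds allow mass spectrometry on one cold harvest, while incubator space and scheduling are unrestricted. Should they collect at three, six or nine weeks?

Females collected under four hours old should enter the cold with previtellogenic ovaries, so there is little existing yolk for a long exposure to clear. What matters is how many begin making it while they wait.

The recipe of low temperature and short days is associated with scoring ovaries after a few weeks, when young females are still held back. It is tempting to extend that and assume that longer means deeper dormancy, as it might in an insect with a firm, months-long diapause. But arrest in melanogaster is shallow and depends heavily on temperature. At 11°C development is greatly slowed without necessarily stopping, and fed Canton-S females can gradually resume vitellogenesis with no change in conditions. Regular fresh food keeps them alive and also supplies the material for yolk. Six or nine weeks therefore gives more opportunity for escape.

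Could later ovaries look cleaner because early yolky chambers are resorbed? Some may, but I would not rely on resorption outrunning new entry into stage 8, particularly when a single such chamber counts against a female. Nine weeks also adds more ageing and possible selection among survivors.

Could three weeks be too soon? It is ample time for a female at 25°C to have matured eggs, so undeveloped ovaries by then represent sustained arrest. Lipids may still be adjusting, but the stated priority is minimal yolk, and a final metabolic steady state is not required. Virginity removes mating as a stimulus, and the fixed freezing time controls daily variation.

The remaining risk is that intact freezing hides ovarian status, and stocks differ in how tightly they arrest. Free incubator space makes that cheap to address by dissecting about fifty siblings on harvest day. If yolky females are rare, the pools can go forward. If they are common, I would hold the mass spectrometry money and raise a new cohort at 10°C, since waiting longer is unlikely to help.

They should collect at three weeks.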